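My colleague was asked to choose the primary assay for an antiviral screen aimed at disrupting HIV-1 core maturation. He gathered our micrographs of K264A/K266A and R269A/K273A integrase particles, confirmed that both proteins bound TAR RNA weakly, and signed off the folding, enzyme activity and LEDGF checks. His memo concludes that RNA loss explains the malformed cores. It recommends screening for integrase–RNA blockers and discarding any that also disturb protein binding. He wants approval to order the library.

My review is that the discard rule should go. Both mutants also lose binding to host INI1/SMARCB1, about as severely as they lose RNA binding, because the two partners need the same C-terminal residues. His checks do not probe that overlap. The micrographs implicate the surface without identifying the relevant partner, so his rule could discard compounds that act just as the mutations do.

Before ordering, he should compare the GST-tagged domains against biotinylated TAR and His-SUMO-INI1(183–304) in paired Alpha assays, using subsaturating protein and roughly 100 mM NaCl. He should normalise each as (mutant − background)/(wild type − background), with W235F retaining both interactions and W235E losing both. Two-way competition and a full-length pull-down should follow, particularly as the INI1 evidence for K264A/K266A comes only from the isolated domain.

Only RNA loss with INI1 binding near wild type would justify calling a mutant selective, and I expect neither to pass. The screen can still target this surface, provided he records both readouts for every hit and leaves the maturation mechanism open.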